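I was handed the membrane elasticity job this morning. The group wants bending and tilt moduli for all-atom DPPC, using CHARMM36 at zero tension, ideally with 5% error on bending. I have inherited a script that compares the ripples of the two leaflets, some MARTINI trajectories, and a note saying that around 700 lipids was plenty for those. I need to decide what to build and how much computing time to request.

I should request at least 1,800 lipids and upward of a microsecond, with room to extend because atomistic long waves are slow. The inherited size worked because MARTINI leaflets stay coupled up to qd ≈ 1.1 nm⁻¹. In CHARMM36 they part company around 0.82, which pulls my fitting limit of 0.9qd down to 0.74 nm⁻¹.

Could I just run the small box longer? Its side is L = √(Na/2), or about 15 nm at 0.63 nm² per lipid. Taking (2π/L)√(i² + j²) over integers gives me only two nonzero magnitudes under the limit, and time adds none. With 1,800 lipids I get four.

I need those four because qd has to float along with κ and κθ. I will fit the cross-spectrum of the leaflet heights to L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], then judge errors from equivalent wavevectors and shifted fitting ranges. The size rule is not widely tested, so if my fitted qd leaves fewer than four magnitudes, I go bigger.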